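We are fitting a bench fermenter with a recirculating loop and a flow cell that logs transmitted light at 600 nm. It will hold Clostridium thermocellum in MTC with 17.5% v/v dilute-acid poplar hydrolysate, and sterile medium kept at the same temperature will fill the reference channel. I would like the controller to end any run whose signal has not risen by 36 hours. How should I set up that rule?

Your reference channel holds medium that never meets the cells. C. thermocellum can fade poplar hydrolysate medium enough to read below such a reference, a finding based on negative ODs and noted lightening rather than color measurements. A flow cell adds color and scattering together just as a cuvette does, so growth can log as a level line.

Trust a strong rise. For a level signal, spin fermenter and reference samples away from air and promptly compare their supernatants at 600 nm against water. If they match, the logged signal stands.

If the fermenter's is lighter, or the signal is negative, try this correction, which follows from photometry but has not been validated here. Using samples drawn anaerobically and read as you go from time zero, measure whole broth against water, centrifuge until clear, and promptly measure the supernatant at the same path length. Track whole broth minus supernatant for both vessels. Confirm apparent or borderline growth by pellet protein, since precipitate counts as cells.

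Make the 36-hour rule an alarm that calls for these readings, and end the run only when they show no growth.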